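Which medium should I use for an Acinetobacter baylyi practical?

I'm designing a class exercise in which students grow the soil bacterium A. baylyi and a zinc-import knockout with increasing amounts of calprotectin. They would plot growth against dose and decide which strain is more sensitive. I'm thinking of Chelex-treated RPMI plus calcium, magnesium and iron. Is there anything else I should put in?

Try manganese first. In the related A. baumannii ATCC 17978, your recipe gives weak growth of wildtype as well as ΔznuB, obscuring their different calprotectin sensitivities. With manganese supplied and zinc left out, the mutant falls behind.

Labs have had mixed results, and carryover to A. baylyi isn't established, so rehearse one plate before class. Test both strains with and without manganese, looking for a manganese-dependent gap that vanishes when you also add 25 µM zinc. Build that plate's main dose series on 25 µM manganese without added zinc, and give students that recipe if it passes.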